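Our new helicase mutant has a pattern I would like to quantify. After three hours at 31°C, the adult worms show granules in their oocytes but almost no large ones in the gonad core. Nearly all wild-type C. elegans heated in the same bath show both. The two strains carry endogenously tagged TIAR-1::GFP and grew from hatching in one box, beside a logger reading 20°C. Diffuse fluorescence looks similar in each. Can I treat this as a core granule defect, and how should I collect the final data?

Yes, the straightforward reading holds. Responsive oocytes beside an empty core can mislead when worms have been raised at around 24°C, as germline reporter strains often are, because that alone nearly eliminates large core granules. Your animals spent their lives at a measured 20°C, and wild type from the same box responded well. That explanation does not apply, so continue with the standard comparison.

1. Keep the knock-in marker and your present culture conditions, making sure that neither strain runs out of food.
2. Use your pilot images to define large and small granules, adding unheated wild type if you have not imaged it yet. Fix those definitions before collecting more data.
3. Select mid-L4 animals about two days after plating L1s. Go by morphology in case the mutant develops slowly, then allow another 18–20 hours at 20°C.
4. Divide each strain between seeded plates. Seal them, and give half three hours in the 31°C bath while the rest stay at 20°C.
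5. Mount and photograph each batch as it comes out, using identical settings. Granules fade within about four hours, so a strain that waits longer could look falsely impaired.
6. With the genotypes concealed, label each core as having large, small or no granules. Disregard the P granules around nuclei, and give oocytes their own column.
7. Repeat on independent days, and report the difference in the proportion with large core granules, with a confidence interval that accounts for variation between days.

A sound run will have large granules in the great majority of heated wild type and in almost no unheated controls. If the mutant stays low, report that it is defective in forming large TIAR-1 granules in the core under this regimen. Its oocyte response is no contradiction, since those granules have different requirements. As with any new mutant, use rescue or a second allele to tie the phenotype to the gene.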